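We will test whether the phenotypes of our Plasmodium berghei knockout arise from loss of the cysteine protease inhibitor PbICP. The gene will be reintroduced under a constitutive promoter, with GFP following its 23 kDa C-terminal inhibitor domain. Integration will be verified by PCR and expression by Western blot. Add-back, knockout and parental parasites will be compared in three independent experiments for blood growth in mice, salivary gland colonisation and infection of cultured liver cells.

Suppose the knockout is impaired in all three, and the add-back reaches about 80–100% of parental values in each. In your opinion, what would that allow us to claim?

The first thing I look at is the GFP, because at about 27 kDa it is as large as the domain it follows. It could obstruct the protease-binding loops or disturb folding, and a Western blot would not reveal either. But an inactive fusion would leave the add-back looking like the knockout, and here it reaches 80–100% of parental values in three settings. I can't see how GFP itself would supply the missing function. The tag might cost some activity, or be clipped off to release a working inhibitor, but either way the rescue comes from PbICP.

Next I consider the promoter, which changes the timing and amount of expression. Excess inhibitor could compensate for a partly impaired fusion, or suppress proteases that it normally wouldn't meet. To mislead me, though, it would have to mask an unrelated defect in blood, mosquito and liver stages alike. That is far less likely than its simply replacing the deleted protein. It mainly limits what I could say about normal regulation and localisation.

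Then there are transfection, drug selection and passage through mice, which could favour faster-growing parasites. That might improve blood growth a little, but it gives no reason for gland colonisation and liver-cell infection to recover as well. And since the add-back is made from the knockout, it should inherit any incidental mutations and damage to neighbouring genes, so its recovery argues against those as the cause.

I would therefore claim that the defects result from loss of PbICP, and that constitutively expressed PbICP-GFP is sufficient to restore all three functions largely or fully. The small shortfall from parental values doesn't weaken that. I would stop short of saying which protease is involved, that inhibition is proven to be the mechanism, or that the liver defect is independent of poor sporozoite fitness, but the complementation itself is sound.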